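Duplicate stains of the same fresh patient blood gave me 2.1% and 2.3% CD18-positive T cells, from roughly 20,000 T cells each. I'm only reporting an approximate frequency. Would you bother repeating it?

No, I wouldn't repeat it. You have about 420 and 460 positive events, so counting noise alone gives each result a standard deviation of roughly 0.1 percentage points. A gap of 0.2 between duplicates is well within what you'd expect.

Report it as "approximately 2% of T cells were CD18-positive (2.1% and 2.3% in duplicate stains of one fresh sample, about 20,000 T cells each)."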